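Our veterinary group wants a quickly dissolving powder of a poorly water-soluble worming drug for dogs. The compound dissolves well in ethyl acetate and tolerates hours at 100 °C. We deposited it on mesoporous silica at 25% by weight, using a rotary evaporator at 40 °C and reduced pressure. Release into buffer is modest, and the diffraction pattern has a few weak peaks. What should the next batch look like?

Most people would screen more solvents or use less drug. Tracing the peaks to their origin suggests an earlier move.

Peaks mean crystals, and crystals can form once evaporation pushes the solution past saturation. Cool liquid gets there sooner, probably before the silica has adsorbed the drug. Heat should delay that moment, and it can matter more than the solvent does. Since vacuum lowers the boiling temperature whatever the bath reads, the evaporation must run at atmospheric pressure.

So keep the composition, vent the apparatus, and boil at 77 °C and about 50 rpm until no liquid shows. Then dry below 10 mbar for 30 minutes and test for residual solvent. Revisit loading afterwards.

This holds for fenofibrate at laboratory scale, but your compound needs its own check. Follow hot and cool batches through two hours of non-sink dissolution. Average the squared differences in percent released to get D, then calculate f2 = 50 log10[100/√(1 + D)]. A value under 50 indicates different profiles. Use diffraction and calorimetry both before and after storage.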